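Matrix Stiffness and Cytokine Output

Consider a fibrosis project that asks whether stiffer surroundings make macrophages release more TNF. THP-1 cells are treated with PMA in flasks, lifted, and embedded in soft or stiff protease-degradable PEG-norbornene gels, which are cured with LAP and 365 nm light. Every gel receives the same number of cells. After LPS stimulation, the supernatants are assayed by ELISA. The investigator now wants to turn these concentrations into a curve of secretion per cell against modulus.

A cytokine concentration reflects how many cells are alive as well as how much each secretes. THP-1 macrophages matured on plastic can survive poorly under curing conditions that monocytes tolerate, possibly because they are more sensitive to radicals. Dividing by the number loaded can therefore disguise cell death as a stiffness effect.

Build the curve from new gels, encapsulating first and differentiating second. Cast untreated monocytes at 5 million cells/mL, then give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Wash at least twice and stimulate in PMA-free medium.

At every stiffness, count live and dead cells in confocal stacks on days 1, 3, and 7. Also release cells with collagenase and measure CD11b and CD68 by flow cytometry. They should resemble macrophages made on plastic more than untreated encapsulated cells. Then calculate:

Secretion per cell = concentration × medium volume ÷ viable cells at collection.

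Support for this order comes from one soft formulation, near 2.6 kPa, and results vary between laboratories, so complete both checks before interpreting the curve.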